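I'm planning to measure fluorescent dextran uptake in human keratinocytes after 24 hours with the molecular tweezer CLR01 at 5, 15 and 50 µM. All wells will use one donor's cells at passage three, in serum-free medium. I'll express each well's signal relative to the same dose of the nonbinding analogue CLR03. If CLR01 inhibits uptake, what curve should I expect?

Donor variation would be most people's first concern, but your single donor removes it from this comparison.

I'd look instead at your baseline, which is itself a treated sample. When a baseline has activity of its own, that activity gets subtracted from the effect you want. People scoring variants of the enzyme EZH2 meet this when their empty-vector "zero" retains extra methylation, possibly from a related enzyme, making weak variants look weaker still.

Your zero is CLR03. If it damages cells, its wells will dim and CLR01 will seem less effective. Your inhibition curve could flatten or turn back at 50 µM even while true inhibition rises.

That is only a suspicion for keratinocytes. In serum-free human fibroblasts, however, CLR03 is the more toxic compound, reducing 24-hour MTT viability above 16.7 µM while CLR01 is tolerated at 50 µM.

Add vehicle wells and titrate both compounds in your medium, with several doses between 15 and 50 µM. Use matched ratios only where MTT signal and nuclear counts stay at 90% of vehicle or better, and compare higher tolerated CLR01 doses with vehicle.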